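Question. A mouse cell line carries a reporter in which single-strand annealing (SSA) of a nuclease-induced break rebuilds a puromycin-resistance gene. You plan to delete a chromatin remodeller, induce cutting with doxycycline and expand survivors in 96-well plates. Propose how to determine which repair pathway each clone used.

Model answer. The convenient readout, drug resistance, requires successful expression as well as repair. Any assay with an added requirement overlooks genuine events that fail it. For example, mapping translation obstacles by their stalled ribosomes misses some sites, probably because ribosomes detach before detection.

Here, a correctly rebuilt but poorly expressed gene would be the vanished ribosome. Scoring sensitivity as end joining would understate SSA. Fission yeast chromatin mutants can fail selection despite carrying SSA products, by an unknown mechanism, which justifies checking these cells.

Since death in puromycin would not prove that SSA failed, I would keep the clones unselected and sequence their junctions, including parental and resistant controls. Each assignment would require the corresponding junction, with failed amplifications left unresolved. To detect delayed SSA, I would compare qPCR time courses of product formation and cutting in mutant and parental cells.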